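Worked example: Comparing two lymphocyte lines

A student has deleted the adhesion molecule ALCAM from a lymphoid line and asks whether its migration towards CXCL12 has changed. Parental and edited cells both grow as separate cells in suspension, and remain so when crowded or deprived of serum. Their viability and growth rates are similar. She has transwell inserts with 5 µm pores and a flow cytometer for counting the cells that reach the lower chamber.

The natural first choice is to wash the cells and load them directly above the chemokine, and here that choice is correct.

Direct loading misleads when an adhesion protein restrains migration by joining cells into a layer. Dissociation removes that restraint from the controls, making them resemble knockouts. Such cells need dense seeding and about 12 hours of starvation on the insert before meeting attractant. These lymphocytes, however, remain separate even when crowded or starved. They have no junctions to rebuild, and a long wait would only stress them.

The student should therefore resuspend both lines in the same assay medium and load equal numbers in 100 µL above 600 µL of medium containing CXCL12. Wells without chemokine provide a measure of background movement. After about three hours, she collects and counts the cells below, expresses them as a fraction of input and divides the edited value by the parental value within each experiment. Repeated on independent days, this comparison measures the effect of the deletion on single-cell chemotaxis.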